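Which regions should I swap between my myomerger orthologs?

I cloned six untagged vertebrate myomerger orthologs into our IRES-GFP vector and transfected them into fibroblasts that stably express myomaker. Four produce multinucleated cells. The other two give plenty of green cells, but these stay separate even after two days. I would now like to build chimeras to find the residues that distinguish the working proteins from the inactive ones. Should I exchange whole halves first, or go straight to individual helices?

Best answer: First confirm that those two are inactive. A downstream IRES-GFP can hide weak fusion even by an untagged protein. GFP is translated independently, so green cells don't prove there is enough myomerger.

Reclone all six into one backbone, untagged and alone on their transcripts. Repeat alongside empty vector and a known positive, stain nuclei and F-actin, and check transfection with GFP in parallel wells. Do this before adding tags, which can themselves impair fusion.

Evidence for the effect is limited, so let the retest decide. If either ortholog now fuses, your swaps would have chased a loss that never happened.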